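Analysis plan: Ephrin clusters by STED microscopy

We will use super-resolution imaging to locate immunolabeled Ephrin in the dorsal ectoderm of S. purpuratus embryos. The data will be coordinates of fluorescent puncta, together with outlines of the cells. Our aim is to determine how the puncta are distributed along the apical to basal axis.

Specimens will be fixed in cytoskeleton-stabilizing PEM fixative, following an established sea urchin recipe; 20 minutes in a modified formulation works. With this preparation, most dorsal Ephrin signal occupies cytonemes, slender basal projections into the blastocoel. Limited evidence indicates that methanol and standard buffered formaldehyde miss them while labeling the expected tissue, and finer resolution cannot recover staining absent from the specimen. Because the effect is known with one antibody, we will check ours on a batch divided between PEM and routine fixative. Coordinates will come from the PEM specimens, in fields containing entire projections.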